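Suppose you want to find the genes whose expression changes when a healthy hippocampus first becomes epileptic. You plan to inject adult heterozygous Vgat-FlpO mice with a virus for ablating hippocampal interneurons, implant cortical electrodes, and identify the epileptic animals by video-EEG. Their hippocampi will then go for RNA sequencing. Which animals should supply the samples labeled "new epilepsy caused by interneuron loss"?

The label depends on where each mouse's seizures came from. Write its weekly seizure rate after ablation as

R = B + T + A,

where B is its rate after surgery alone, T is the change that time and handling would bring anyway, and A is the effect of ablation.

Labeling every seizing mouse as newly epileptic assumes that B and T are zero. But in an affected Vgat-FlpO colony, roughly half of carriers seize during a week of recording after injection and implantation, with no ablation. This is established in adults of one C57BL/6N colony, its cause is unknown, and yours cannot be presumed exempt. R alone could therefore fill your sequencing group with mice that were already epileptic.

Measuring B first gives R − B = T + A. Unablated carriers have A = 0, so their change estimates T. Hence

estimated A = mean change in ablated carriers − mean change in unablated carriers.

The resulting design costs an extra recording week and has not been tested against other designs.

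1. Choose an ablation that you can trigger separately from surgery.
2. Operate identically on carrier littermates, assigning some to remain unablated.
3. Allow two weeks of recovery, then record one week of continuous video-EEG.
4. Examine every carrier's baseline. One mouse's quiet week does not clear it, since rare or deep seizures can be missed.
5. Trigger ablation, recording both groups through treatment and four more weeks.
6. Estimate A for each week, because an early surge does not establish lasting epilepsy.

If all baselines are quiet and lasting seizures arise only after ablation, sequence those seizing mice under your intended label. If carriers already seized, drop that label. Provided the ablated group shows a lasting rise beyond the controls, sequence both groups as a study of worsened epilepsy.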